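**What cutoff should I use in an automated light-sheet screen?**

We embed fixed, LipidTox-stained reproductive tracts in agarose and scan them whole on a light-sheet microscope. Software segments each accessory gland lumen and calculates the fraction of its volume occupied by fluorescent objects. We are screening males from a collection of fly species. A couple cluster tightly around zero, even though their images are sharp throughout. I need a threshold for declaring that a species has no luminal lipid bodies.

**Best answer:** No threshold on these scans can support that call. Your software measures the volume that received dye and lit up. A lumen full of lipid bodies will also read zero if the wall kept the stain out, which can happen in one species and spare its relatives. Optical sectioning leaves that wall physically intact, and a consistent barrier gives just the tight clustering you describe.

Have the pipeline label those species "unknown", then follow them up by hand. Clear positives need no extra work.

First, dissect mature virgin males and view some glands alive under bright-field and differential interference contrast (DIC). A lumen crammed with globules would make poor access likely, but DIC cannot tell you what they contain.

Next comes the test that counts most. Fix glands in 4% paraformaldehyde for 20 minutes, nick the epithelium with a fine needle, and give them an hour in LipidTox at 1:50 in PBS before mounting. Use transmitted light to make sure the secretion has not drained away, and measure next to the nick. Put a high-scoring species through the same handling to confirm that its bodies persist. Do not use detergent or solvent-based clearing as a shortcut, because either can strip out lipid.

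Then stain other nicked glands for an hour in LysoTracker Deep Red at 1:100. It lacks lipid specificity, but labels these bodies and can expose a problem confined to the first dye.

Finally, override the label by these rules. LipidTox-positive luminal bodies mean present, and their appearance only after nicking points to restricted access. Exposed secretion that neither dye labels, with no matching bodies in DIC, means absent. Mixed evidence stays unknown.

Publish the whole-tract, nicked, DIC and second-dye results for each flagged species. Word any absence as "no detectable neutral lipid structures", since these checks cannot rule out polar or finely dispersed lipid.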